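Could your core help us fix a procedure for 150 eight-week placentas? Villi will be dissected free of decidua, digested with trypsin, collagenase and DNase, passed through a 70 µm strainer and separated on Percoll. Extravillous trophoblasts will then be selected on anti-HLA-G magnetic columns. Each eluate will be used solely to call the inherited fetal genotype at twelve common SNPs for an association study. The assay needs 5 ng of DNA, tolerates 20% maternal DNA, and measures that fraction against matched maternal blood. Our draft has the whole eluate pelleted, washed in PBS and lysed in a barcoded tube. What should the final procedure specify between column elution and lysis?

We should follow what travels into that tube along with the trophoblasts. The tissue brings maternal blood and perhaps some decidua, and a magnetic column retains a few dead or sticky cells regardless of HLA-G. That might argue for a purity stain or a second column. But dissection, Percoll and selection all reduce the maternal share, and our assay tolerates 20% and measures it in the very DNA being genotyped. Flow cytometry would spend cells on a less direct answer.

The DNase deserves a thought because it destroys our analyte. It goes in before the gradient and column washes, though, so little should reach the eluate, and the PBS wash and a normal denaturing lysis deal with the remainder. Trypsin and collagenase might trim surface HLA-G and lower recovery, but 5 ng is only about 800 diploid cells' worth. Even allowing for extraction losses, an eight-week placenta should comfortably supply that.

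The beads bring iron oxide, a coating and antibody, and will stay with the pellet. They could matter for some work on living cells, but they carry no human genotype, and the small quantities used in column selection are compatible with ordinary DNA preparation. Detaching them would mostly add losses. Residual Percoll, and any albumin or EDTA in the column buffer, are diluted away by the wash already drafted.

The cells themselves can become polyploid, and placentas can be mosaic. Genome doubling preserves the inherited alleles, however, and an occasional mosaic chromosome is unlikely to disturb calls at twelve common SNPs. No handling step after elution would correct it anyway. Likewise, any expression changes provoked by digestion or antibody binding leave the sequence alone.

We should keep the draft as written: pellet the whole eluate, wash it in PBS and lyse it in the barcoded tube. I am confident that this use needs no additional step between elution and lysis.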